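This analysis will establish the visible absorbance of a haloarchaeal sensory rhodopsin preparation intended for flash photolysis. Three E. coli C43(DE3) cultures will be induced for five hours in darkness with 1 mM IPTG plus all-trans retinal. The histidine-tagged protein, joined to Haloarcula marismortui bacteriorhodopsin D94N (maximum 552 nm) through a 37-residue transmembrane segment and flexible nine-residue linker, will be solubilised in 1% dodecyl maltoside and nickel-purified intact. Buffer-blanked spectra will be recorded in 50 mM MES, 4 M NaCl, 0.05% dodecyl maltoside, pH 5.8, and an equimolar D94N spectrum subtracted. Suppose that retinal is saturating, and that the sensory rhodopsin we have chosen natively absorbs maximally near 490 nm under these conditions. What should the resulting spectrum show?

Spectral subtraction was developed for mixtures of independent absorbers. It assumes that each chromophore keeps its usual environment, that the chromophores interact negligibly, and that the reference matches the amount present. The question is whether two covalently joined rhodopsins still have these properties.

The first concern is that fusion could alter the sensory rhodopsin's colour. That colour is set by the protonated Schiff base, its counterion and the surrounding pocket, all buried within a seven-helix bundle. A substantial shift would require distortion of that pocket or strong coupling between the retinals. Here, the extra transmembrane segment connects the cytoplasmic C-terminus of one domain to the extracellular N-terminus of the next, allowing both their normal orientation, while the flexible linker relieves strain. The retinals should be roughly 2.5 nm or more apart, so coupling will be slight compared with their broad bands. Mild detergent and 4 M salt also favour retention of the native folds.

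The second concern is scaling. Equimolar subtraction assumes that both domains are folded and contain retinal. Saturating retinal removes competition for chromophore, and purification of the intact fusion fixes the domain ratio at one to one. Some misfolded sensory domain would mainly reduce the amplitude. A reference error of a few percent would leave a small shoulder or dip around 550 to 600 nm, with little movement of the peak.

The resulting spectrum should therefore show a broad positive band with its maximum near 490 nm, essentially that of the native sensory rhodopsin, possibly with the shorter-wavelength vibronic shoulder typical of sensory rhodopsin II. The raw spectrum will be a broader composite of both pigments, but subtraction should remove the 552 nm contribution.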